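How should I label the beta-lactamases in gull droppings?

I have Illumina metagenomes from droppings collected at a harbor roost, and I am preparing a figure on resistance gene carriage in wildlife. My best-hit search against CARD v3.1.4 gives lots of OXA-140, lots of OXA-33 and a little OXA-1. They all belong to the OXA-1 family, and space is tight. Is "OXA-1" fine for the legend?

Align the reference sequences behind those labels against every family member in your database, and look at length as well as identity. You will find that OXA-140 and OXA-33 both fit inside OXA-4 without a mismatch. They are truncated duplicates, so your candidate is OXA-4, even though it is missing from your list. Writing "OXA-1" would discard that clue.

Your few OXA-1 hits may simply come from stretches that the alleles share. Repeat the search with ties retained to see whether any reads actually favor it.

Then assemble each sample and compare the predicted gene with complete references. Look beyond the first hit, since a truncated entry can also score 100% identity. Map the reads back as nucleotides and inspect the distinguishing sites. Keep OXA-1 as a separate gene only if its own bases have support there.

For the figure, count each read once against the full-length gene. If assembly fails, use "OXA-1 family, probably OXA-4," and list the original labels in the caption.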